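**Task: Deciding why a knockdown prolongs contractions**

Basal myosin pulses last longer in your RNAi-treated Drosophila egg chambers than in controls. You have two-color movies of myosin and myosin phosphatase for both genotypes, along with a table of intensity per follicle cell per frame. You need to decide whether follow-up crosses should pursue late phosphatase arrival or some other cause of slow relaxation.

**Likely trap:** The table can make phosphatase look constant in both genotypes even if its timing differs. Normally it concentrates at the myosin patch while the rest of the basal surface loses signal. Averaging most or all of the cell erases that exchange.

**Remedy:** Return to the movies and register cells by centroid. On each time-averaged myosin image, fit a stationary square within the brightest medial patch's half-maximum boundary. Extract both channels locally and cell-wide, correct bleaching, and scale each trace by its mean. Confirm that controls show local phosphatase cycles with a nearly unchanged total.

Find the lag maximizing local corr[myosin(t), phosphatase(t + τ)]. Control phosphatase should trail by around a minute. Because the knockdown may alter the period, obtain that from autocorrelation and also compare phase, 360° × lag/period. A later local peak supports pursuing phosphatase arrival.

**Verification:** There is no established square size. Test several, adopt the smallest with a stable lag, and use one rule for both genotypes. Check contraction artifacts with an inert fluorophore.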